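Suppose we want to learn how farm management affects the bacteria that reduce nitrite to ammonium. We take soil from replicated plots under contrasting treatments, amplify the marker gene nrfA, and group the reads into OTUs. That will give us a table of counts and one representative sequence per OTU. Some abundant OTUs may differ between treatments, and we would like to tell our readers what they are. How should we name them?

Your first instinct will be to classify against FunGene's ordinary organismal lineages. In agricultural soil, that leaves many of the very OTUs you care about with the name Bacteria and nothing more. A database labeled by gene clade leaves far fewer unclassified.

Why? Perhaps the gene's history disagrees with organismal taxonomy, so that one taxon turns up in several clades and confuses the classifier. Or perhaps the clade database just contains closer relatives, such as soil clones. The matter is unsettled, so we build a database that covers both possibilities, and that is the choice to remember from today.

Begin by collecting nrfA references whose clades are established. Add environmental clones that fall inside those clades, especially soil clones, and fill their missing ranks with placeholders.

Next, put the clade in front of every rank, like this: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. The clade comes from the assignment of that gene sequence. Never infer it from the organism's name.

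Then run your representatives through classify.seqs in mothur with the Wang method. A cutoff of 50% is workable, although it has not been shown to be the best. Notice that this number is bootstrap support. It does not mean 50% sequence identity.

Last, report each OTU's clade and its deepest supported taxon. Some will remain unclassified. Others will match only a clade's clones, and you report those as the clade alone, because they identify no organism.

What have you gained? You can label more OTUs, though it is not established that the labels are more accurate. Broad treatment trends will look similar with either database. The benefit is known for abundant, responsive OTUs in one agricultural soil setting, so do not assume it for rare OTUs, exact sequence variants, or other genes, habitats or classifiers. When your job is to name soil nrfA OTUs, start with the clade-labeled database.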